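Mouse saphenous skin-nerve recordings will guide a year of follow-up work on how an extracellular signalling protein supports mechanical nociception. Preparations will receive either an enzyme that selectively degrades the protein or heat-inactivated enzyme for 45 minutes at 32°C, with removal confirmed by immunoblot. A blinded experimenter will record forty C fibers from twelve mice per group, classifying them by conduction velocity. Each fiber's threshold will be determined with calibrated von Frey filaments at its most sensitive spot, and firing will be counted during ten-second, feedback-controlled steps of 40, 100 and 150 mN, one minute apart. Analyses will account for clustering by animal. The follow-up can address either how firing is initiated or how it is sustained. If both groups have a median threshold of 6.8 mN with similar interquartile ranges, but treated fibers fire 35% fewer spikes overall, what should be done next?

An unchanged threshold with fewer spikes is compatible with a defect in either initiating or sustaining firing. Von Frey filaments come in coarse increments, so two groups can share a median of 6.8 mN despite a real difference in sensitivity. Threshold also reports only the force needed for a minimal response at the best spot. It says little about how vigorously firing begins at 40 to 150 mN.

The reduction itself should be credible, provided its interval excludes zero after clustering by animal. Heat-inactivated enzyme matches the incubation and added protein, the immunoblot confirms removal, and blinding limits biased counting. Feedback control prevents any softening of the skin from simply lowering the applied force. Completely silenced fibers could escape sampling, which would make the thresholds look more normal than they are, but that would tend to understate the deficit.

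Can anything already recorded show whether the force needed to start firing has changed? Neighboring filaments often differ by half or more, so a shift of that order could hide within one increment. The steps begin at 40 mN, far above the typical threshold, and their spike timing would mix sensitivity with adaptation. Neither measurement settles the point on which the year depends.

The next step is to repeat the comparison with a continuous, feedback-controlled ramp and read the force at each fiber's first spike. Experimental evidence, though sparse, supports starting with 0 to 100 mN over ten seconds, using the same tip and rate in both groups. Fibers should be located electrically where possible, with those that never respond counted as above the maximum, so that silencing does not disappear from the comparison.

Higher ramp thresholds would favor initiation, especially if the groups' step responses converge when plotted against force above each fiber's threshold. If the clustered confidence interval rules out a meaningful shift and the spike deficit remains, sustained firing becomes the better subject. The matching filament medians cannot predict which outcome will appear.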